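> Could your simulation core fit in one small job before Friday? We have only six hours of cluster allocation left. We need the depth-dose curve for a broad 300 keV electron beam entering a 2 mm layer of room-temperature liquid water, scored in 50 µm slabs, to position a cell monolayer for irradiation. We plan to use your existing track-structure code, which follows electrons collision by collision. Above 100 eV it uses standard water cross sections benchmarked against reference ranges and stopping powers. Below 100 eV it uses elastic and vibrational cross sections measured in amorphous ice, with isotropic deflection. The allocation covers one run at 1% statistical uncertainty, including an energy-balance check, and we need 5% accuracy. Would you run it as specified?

The requested quantity is energy deposited per 50 µm slab. A 300 keV electron has a path length of roughly 0.85 mm in water, a standard reference value, so the curve will occupy up to about seventeen slabs and end well inside the 2 mm layer.

The least verified assumption is that amorphous ice cross sections with isotropic deflection can represent liquid water below 100 eV. Suppose they are badly wrong. A substantial share of the energy passes through slow secondary electrons, and incorrect scattering would make them stop too near to or too far from their origin. To distort the curve, however, that displacement must carry appreciable energy between slabs. Such electrons travel nanometres to tens of nanometres. Even a tenfold error would give a few hundred nanometres, under 1% of a slab, and transfers across each boundary would largely cancel. The approximation could matter for radical yields or DNA-scale damage, but it has no plausible route to a 5% error here.

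Isotropic deflection would be serious if applied to the primaries, because their scattering sets the build-up and the depth of the maximum. It applies only once their travel is effectively over. Penetration is governed by the standard higher-energy cross sections, which have been benchmarked against ranges and stopping powers. Those benchmarks do not directly test angular scattering, but elastic scattering in water at these energies is well established.

Missing energy is another candidate. Bremsstrahlung accounts for only about a tenth of a percent, and energy discarded at the tracking cutoff would appear in the balance check already included. Collision-by-collision transport is expensive, but the allocation is stated to cover 1% statistics, comfortably inside the tolerance. Relative noise will be greater in the far tail, which is an unlikely place to put a monolayer.

None of these objections survives at this spatial scale, and confidence is high that the curve will meet the 5% requirement over the useful depths. The job should be run as specified.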